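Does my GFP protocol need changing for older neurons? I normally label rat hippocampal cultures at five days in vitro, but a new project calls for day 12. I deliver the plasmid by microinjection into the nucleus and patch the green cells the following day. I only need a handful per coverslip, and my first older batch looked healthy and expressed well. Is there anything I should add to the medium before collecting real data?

Keep your protocol. Age matters when particles such as lentiviral vectors must diffuse through the hyaluronan-rich matrix that neurons build as they mature. In that situation, adding freshly dissolved hyaluronidase at 10–30 U/mL with the vector, for a minimum of 48 hours, helps reach cells otherwise missed. Your needle carries the DNA directly into the nucleus, so there is no diffusion barrier to remove. Digestion could also alter the synaptic properties of the cells you patch. Inject as usual and apply your normal recording quality criteria.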